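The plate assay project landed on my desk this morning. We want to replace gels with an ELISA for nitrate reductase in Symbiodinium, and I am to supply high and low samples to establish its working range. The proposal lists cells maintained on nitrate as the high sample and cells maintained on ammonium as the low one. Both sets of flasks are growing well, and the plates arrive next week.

Would those samples actually differ? Cells accustomed to plentiful nitrate can contain very little of the enzyme despite living on it. Both might read near background, and I would wrongly blame the ELISA. Moving from membranes to wells does not put more protein in the extract.

For a real high sample, I need cells just recovering from nitrogen shortage. I'll reserve some replete material, deprive three growing cultures of nitrogen for four days, and take my candidate low sample then. Each culture gets divided three ways, receiving 500 μM nitrate only, 500 μM ammonium only, or nothing. With the lamps at about 150 μmol photons per square metre per second, I'll collect at hours three and six and make lysates at once.

I can't assume that schedule suits our strain, so I'll check for a reproducible increase on a western, using purified plant enzyme as a control and normalising the 110 kDa band to cytochrome f. The wells should track that ratio. Neither readout will tell me whether the enzyme is active.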